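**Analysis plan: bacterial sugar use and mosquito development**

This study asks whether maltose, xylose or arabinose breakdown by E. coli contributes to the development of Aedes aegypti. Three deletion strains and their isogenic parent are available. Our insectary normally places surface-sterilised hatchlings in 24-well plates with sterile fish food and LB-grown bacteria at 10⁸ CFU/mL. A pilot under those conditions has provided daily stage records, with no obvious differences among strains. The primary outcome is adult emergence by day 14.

The natural next move would be to enlarge the pilot and analyse developmental timing more finely. However, its large inoculum probably supplies nutrients made in LB, which could conceal a pathway's contribution at any sample size. We will therefore vary dose first and base our conclusions on bacteria that must grow from the larval diet.

**Design.** Every strain will be tested concurrently at about 10³ and 10⁸ CFU/mL, with equal food and uninoculated controls. Cells will be washed and doses confirmed by plating. If the parent does not reliably support development at 10³, we will titrate upwards and adopt the lowest successful dose.

**Observations.** In five independent replicates, singly housed sterile first instars will be followed daily for 14 days. Adults, stalled larvae and deaths will be recorded separately. Parallel wells will provide viable counts from water over time and from fourth instars, with priority given to the low dose, since colonisation defects can depend on dose.

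**Model.** We will fit `adult ~ strain * dose + (1 | replicate)` with binomial errors. The six mutant-versus-parent contrasts, three within each dose, will receive Holm correction. We define a meaningful loss in advance as ten percentage points.

**Decision rules.**

- Lower emergence at the low dose with parental bacterial counts will suggest a metabolic contribution. Recovery at the high dose will indicate masking.
- Lower emergence with reduced counts will be reported as possibly due to poor growth or colonisation.
- Every hit will be checked by complementation.
- A pathway will be called dispensable, for the stated dose and diet, only if its low-dose confidence interval excludes a meaningful loss. Otherwise, a nonsignificant result will remain inconclusive.

**Limits.** Masking has been shown only for fatty acid degradation in this host on fish food. Its mechanism is inferred and its threshold dose is unknown. Our design tests whether it extends to sugars.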